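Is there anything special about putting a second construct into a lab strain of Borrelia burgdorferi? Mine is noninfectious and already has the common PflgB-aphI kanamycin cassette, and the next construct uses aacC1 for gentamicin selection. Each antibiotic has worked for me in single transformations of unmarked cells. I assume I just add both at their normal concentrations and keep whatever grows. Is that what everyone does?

With that parent, you should raise gentamicin to at least 80 µg/mL while leaving kanamycin at 200. PflgB-aphI can partly protect against gentamicin, shifting the minimum inhibitory concentration (MIC) from roughly 20 to 80 µg/mL. Whatever grows at the normal 40 could simply be your starting strain.

The evidence covers only one background in liquid culture, so measure your marked parent beforehand, with unmarked and aacC1 strains as controls. Make a twofold drug series in duplicate, adding 100 µL of culture at 20,000 cells/mL to 100 µL of double-strength drug. Give it at least four days at 34°C with 5% CO2, then check five or more dark-field views per well. Wait several more days to read the color. Your MIC is the lowest concentration still red and free of motile cells.

Use at least the parent's MIC, staying far below the aacC1 control's. Twice the parent's value is a reasonable, though untested, cushion. Include a no-DNA control at the same density for the full selection, and check your clones by PCR.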